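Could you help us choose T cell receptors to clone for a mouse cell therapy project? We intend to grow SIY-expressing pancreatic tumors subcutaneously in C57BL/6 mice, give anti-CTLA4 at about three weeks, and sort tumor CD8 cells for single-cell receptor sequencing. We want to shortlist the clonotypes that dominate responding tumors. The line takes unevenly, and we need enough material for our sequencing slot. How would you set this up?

Your shortlist will depend on how you establish the tumors, so settle that first.

1. See whether ordinary inoculation can reliably supply enough tumors. If so, leave the mice unmanipulated.

2. Otherwise, pilot a single 200 µg intraperitoneal injection of validated depleting anti-CD8, given on the day you inject 2.5–5 million cells, alongside an isotype group. With one antigen-bearing pancreatic line, this yields tumors in every mouse and speeds their growth. Yours may take less well.

3. Count blood CD8 cells around day 3 and then weekly. Adopt depletion only if take improves and counts fall, then approach control values by treatment day. Expect recovery to need about three weeks. If the pilot fails, revisit the antibody, dose and wait within humane endpoints.

4. Whatever those counts show, give undepleted mice the same anti-CTLA4 at a similar tumor size, inoculating extra animals to cover rejections. This is the essential control. Depletion sacrifices the first CD8 response, so a plentiful returning infiltrate might contain different clones. Your responder labels could also mislead you. In some models, briefly interrupting immunity at implantation prevents cures by radiation plus anti-CTLA4, and trafficking blockade does so even with restored blood counts. Such failure three weeks after anti-CD8 remains only a possibility.

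5. Include a SIY multimer and CD103 in the sorting panel for both groups. In those models where CD40L blockade at implantation defeats the combination, it removes tumor-specific CD8 cells carrying this residency marker while antigen-specific numbers look normal. A good sort yield therefore cannot tell you that every subset is present.

6. Barcode each mouse, analyze the groups separately, and compare clonal expansion at equal cell numbers. Do not dismiss anti-CTLA4, or a receptor, because depleted mice responded poorly.

Build your primary cloning list from undepleted responders, and put receptors found only in depleted mice on a second list for functional testing.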